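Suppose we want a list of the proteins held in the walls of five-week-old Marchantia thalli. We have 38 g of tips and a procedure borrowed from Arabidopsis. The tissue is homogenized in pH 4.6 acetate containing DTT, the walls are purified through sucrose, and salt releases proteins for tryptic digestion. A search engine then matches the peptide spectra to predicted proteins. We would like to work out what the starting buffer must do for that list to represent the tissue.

A peptide is identified only if it is recovered and has a mass that the search anticipates. Homogenization mixes phenolics with oxygen and oxidizing enzymes, and the products can bond to proteins, compromising both conditions. Damage thus depends on oxidation, so equal phenolic totals in two plants need not imply equal risk.

Attached products travel with proteins through gel filtration. It follows that protection has to precede homogenization.

Can DTT supply it? Its reactive form is the thiolate, whose fraction is

f = 1/(1 + 10^(pKa − pH)).

With a pKa of 9.2 at pH 4.6, f is about 1/40,000. This probably helps explain why mature Marchantia darkens even with DTT. We need a reductant that functions in acid, such as tris(2-carboxyethyl)phosphine (TCEP).

Accordingly, supplement the grinding buffer with fresh 10 mM TCEP, 20 mM DTT and roughly 1% polyvinylpolypyrrolidone to adsorb phenolics. Correct the pH to 4.6, and only then add tissue.

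The argument neither proves the mechanism nor fixes an optimal dose. Verify the outcome by looking for light brown extracts and reproducible gel bands.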